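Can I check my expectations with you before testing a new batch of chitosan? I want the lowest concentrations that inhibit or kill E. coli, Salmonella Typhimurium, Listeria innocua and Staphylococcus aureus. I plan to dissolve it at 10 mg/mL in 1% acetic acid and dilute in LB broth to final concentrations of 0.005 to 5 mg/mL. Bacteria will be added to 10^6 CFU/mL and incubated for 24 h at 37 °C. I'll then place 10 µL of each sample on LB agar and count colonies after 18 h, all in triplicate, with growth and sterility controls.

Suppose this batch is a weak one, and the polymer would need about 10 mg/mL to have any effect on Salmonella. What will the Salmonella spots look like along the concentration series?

If the polymer needs 10 mg/mL and the series stops at 5, my first expectation is confluent growth in every spot. But I need to follow the solvent too. Reaching 5 mg/mL makes the culture half stock solution, so it contains 0.5% acetic acid, roughly 85 mM. At 2.5 mg/mL it contains 0.25%, and at 1 mg/mL it contains 0.1%.

Is that enough to matter? LB is weakly buffered, and the chitosan's amines neutralise only about a third of the acid. I estimate a pH of roughly 4.5 at the top concentration, leaving around 50 mM undissociated acid, which enters cells and acidifies them. Something like 5 to 10 mM is enough to stop Salmonella growing. The acid should therefore be borderline near 1 mg/mL, inhibitory at 2.5, and probably substantially lethal over 24 hours at 5. Neither the growth control nor the sterility control would expose this.

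I also wonder how much of that the spots will show. The unchanged inoculum puts about 10,000 cells in 10 µL, which still gives a nearly confluent patch once the acid diffuses into the agar. Inhibition alone could thus look much like full growth, and countable colonies require roughly 99% killing or more.

So I expect confluent spots from 0.005 up to about 1 mg/mL, a dense or thinning patch around 2.5 despite no growth in the broth, and few or no colonies at 5. The exact extent of killing depends on the strain and final pH, but the decline would come from acetic acid and would make an inactive batch look effective. I would run a matching acetic acid series without chitosan, use less acid in the stock, and bring all test and control broths to about pH 6, where chitosan should stay dissolved. I would also plate serial dilutions to distinguish inhibition from killing.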